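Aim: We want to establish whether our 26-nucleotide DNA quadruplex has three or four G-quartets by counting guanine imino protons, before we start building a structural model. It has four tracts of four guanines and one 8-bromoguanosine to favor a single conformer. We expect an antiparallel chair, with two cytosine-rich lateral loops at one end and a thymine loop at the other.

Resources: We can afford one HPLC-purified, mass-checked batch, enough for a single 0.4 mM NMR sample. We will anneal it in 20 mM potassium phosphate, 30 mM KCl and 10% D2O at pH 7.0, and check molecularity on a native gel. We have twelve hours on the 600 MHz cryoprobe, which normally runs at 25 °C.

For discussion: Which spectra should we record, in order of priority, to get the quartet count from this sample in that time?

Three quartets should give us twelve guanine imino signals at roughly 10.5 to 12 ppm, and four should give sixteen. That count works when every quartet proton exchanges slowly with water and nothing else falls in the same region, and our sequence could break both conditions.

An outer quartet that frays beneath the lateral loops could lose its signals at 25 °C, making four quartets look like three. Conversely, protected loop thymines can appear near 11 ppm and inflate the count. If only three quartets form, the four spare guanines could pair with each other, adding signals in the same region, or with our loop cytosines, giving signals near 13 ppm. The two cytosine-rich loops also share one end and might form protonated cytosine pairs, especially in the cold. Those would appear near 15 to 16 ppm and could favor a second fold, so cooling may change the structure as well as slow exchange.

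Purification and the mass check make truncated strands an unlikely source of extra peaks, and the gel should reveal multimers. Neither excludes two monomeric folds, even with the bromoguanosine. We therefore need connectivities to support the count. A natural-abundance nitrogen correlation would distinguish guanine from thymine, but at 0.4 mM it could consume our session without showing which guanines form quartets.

Before committing hours to connectivities, we should ask whether pH 7 is a safe place to count. Any cytosine pairs would sit directly on an outer quartet, and pairing can lift their pKa toward neutrality. If they gain and lose protons at an intermediate rate, that quartet's iminos could vanish through exchange broadening even though it never opens. Twelve signals might then remain twelve in the cold. Lowering the pH tests this directly by favoring the protonated form.

The first four hours should go to one-dimensional spectra at 25 °C as we adjust the folded sample stepwise from pH 7.0 to 6.5, 5.8, 5.0 and 4.5. We will avoid reannealing and follow the aromatic signals to check that the same fold persists. We will take the count from integrated Hoogsteen imino area wherever it is greatest, relative to a resolved single proton, and divide by four. An eight-hour NOESY at that pH comes second, to show whether the counted protons belong to quartets or to loop bases.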